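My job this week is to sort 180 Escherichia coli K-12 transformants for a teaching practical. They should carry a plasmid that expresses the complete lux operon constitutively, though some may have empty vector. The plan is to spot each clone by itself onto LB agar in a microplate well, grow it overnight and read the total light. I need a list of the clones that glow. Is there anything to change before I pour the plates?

One number from an agar-filled well tells me nothing about where the light comes from, so I should ask whether location matters.

It matters in antibiotic screens. There, a colony is covered with reporter cells in agar, and darkness is the sign of success. A powerful producer can leave reporter alive and shining around the perimeter, and the summed signal then makes it look inactive. If I were screening against Staphylococcus aureus, I would add the reporter in broth, which cuts wrong calls considerably, and verify the hits another way. For an unfamiliar pairing I would try both formats on known strains, given that E. coli Xen14 does about as well in either.

But each of my wells holds a single clone on LB. There is no producer inhibiting a second organism, and I am not inferring anything from the suppression of light. A glow from the center or from the edge means the same thing, which is that the clone is luminescent. Adding it all up answers my question.

The ordinary procedure will do:

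1. I will dispense equal volumes of agar into opaque plates to limit light passing between wells.
2. I will spot the clones and keep a matching master plate. Each assay plate also gets a known glowing strain, an empty-vector strain and some uninoculated wells.
3. After overnight incubation at a temperature suited to this luciferase, I will check for growth, so that a missed inoculation is not recorded as a dark clone.
4. I will read total luminescence and list the clones that are clearly above the empty-vector controls.
5. I will repeat any faint well next to a very bright one with empty wells around it, then streak the positives from the master plate.

I am pouring the agar plates as planned and scoring them by total light.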